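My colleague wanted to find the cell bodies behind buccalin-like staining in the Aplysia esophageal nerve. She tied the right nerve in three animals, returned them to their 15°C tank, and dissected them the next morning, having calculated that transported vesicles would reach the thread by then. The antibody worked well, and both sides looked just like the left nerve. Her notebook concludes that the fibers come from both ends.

That conclusion is premature, because an overnight tie can leave staining untouched whatever the source. Her calculation predicts a buildup that may never become visible. She should instead look for disappearance of staining from axons cut off from their somata, which probably depends on slow degeneration. I recommend repeating with three days between tying and fixation, using the left nerve as the reference. Whichever segment weakens, most cell bodies lie across the thread from it. The best delay is not well established, so she should also hold some animals longer.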